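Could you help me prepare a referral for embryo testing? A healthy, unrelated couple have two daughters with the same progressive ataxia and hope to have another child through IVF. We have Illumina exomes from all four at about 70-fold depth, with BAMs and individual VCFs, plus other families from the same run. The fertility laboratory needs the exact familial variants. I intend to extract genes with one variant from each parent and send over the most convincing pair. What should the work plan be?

The embryo test depends on finding the right pair, so change your first step. Requiring a call in each parent silently removes the causal gene if either carrier was missed, and an innocent pair may take its place. With an independent miss probability m per carrier, you lose 1 − (1 − m)², roughly 2m, of true pairs detected in the girls.

1. Start with the daughters alone. Collect every gene, known to cause disease or not, where they share two or more rare heterozygous coding or splice-region variants.

2. Mark each variant as called in the father, mother, both or neither.

3. Put pairs with one variant from each parent first, but keep those containing an unassigned variant. It may reflect a missed call, an artifact or parental mosaicism. The same new mutation arising twice is very unlikely.

4. Examine all four BAMs at every unassigned site. This matters most, because carriers can be called homozygous reference with high confidence, particularly beside repeats. Compare alternate read counts, depth, strand balance and nearby indels. A parent whose reads resemble the girls' probably carries the allele. Thin coverage settles nothing, and the same signal in unrelated families suggests an artifact.

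5. Exclude a pair on inheritance only with support from reads, for example when one healthy parent plainly has both variants and penetrance is complete. A lone database homozygote beside a repeat is also insufficient, since it could be miscalled.

6. Confirm the survivors by Sanger sequencing in all four people, and check suspected splice effects in RNA.

Search separately for homozygous variants and deletions. Alleles missed in the daughters will remain invisible. Evidence on how often parents are missed is thin, so count your own well-supported unassigned variants inside and outside repeats.

Refer a pair only after a clinical laboratory has confirmed its phase and classified it as disease-causing.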